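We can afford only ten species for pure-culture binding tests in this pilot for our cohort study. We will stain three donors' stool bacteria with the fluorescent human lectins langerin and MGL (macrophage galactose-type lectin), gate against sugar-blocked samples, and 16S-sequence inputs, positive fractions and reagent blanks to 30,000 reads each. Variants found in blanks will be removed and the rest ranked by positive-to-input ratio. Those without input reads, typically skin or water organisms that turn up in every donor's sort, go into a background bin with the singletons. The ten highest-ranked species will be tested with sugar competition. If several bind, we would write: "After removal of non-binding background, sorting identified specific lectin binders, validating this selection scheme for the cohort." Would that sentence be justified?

The sentence claims both that the selected species bind and that the discarded ones do not. The first claim is reasonably tested. Sugar-blocked gates address nonspecific staining, and although a non-binder could be sorted in a clump or ranked highly through a noisy ratio, pure-culture tests with competition would expose it.

The second claim depends on where a true binder could end up. An abundant one appears in both input and positive fraction and receives a ratio. A rare one may not. At one cell in 100,000, it would contribute an expected 0.3 reads to a 30,000-read input and be missed about three times in four. After hundredfold enrichment, it would give about 30 reads in the positive fraction. It would then be binned as background, although its enrichment could exceed that of every ranked species.

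Skin or water origin and recurrence across donors do make contamination plausible, particularly from sorter fluidics that a reagent blank may never touch. However, variants found in the blanks have already been removed, so those controls give no evidence against the remainder. A rare, strong binder could also recur in every sort. Nor does habitat settle the matter, since langerin and MGL are expressed by immune cells in skin and could well recognise the glycans of skin bacteria. Even a contaminant may have entered the gate because it bound the lectin.

The bin could therefore hold non-binding contaminants, binding contaminants or rare stool binders. Testing only the top ten cannot distinguish these, because several could bind whatever the bin contains. The cohort would then inherit a filter that might systematically discard its most enriched organisms.

The sentence would not be justified. The planned result would support only the statement that several highly ranked species showed sugar-inhibitable binding.

I recommend keeping the budget at ten species, but testing seven from the top of the ranking and three from the bin, chosen for recurrence, high positive-fraction counts and absence from blanks. If any of those three binds specifically, the zero-input rule needs revising before the cohort, although that organism's origin in stool would remain unproven. If none does, the filter gains limited support, and the bin should be reported as "not detected in input", with those three negative results stated.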